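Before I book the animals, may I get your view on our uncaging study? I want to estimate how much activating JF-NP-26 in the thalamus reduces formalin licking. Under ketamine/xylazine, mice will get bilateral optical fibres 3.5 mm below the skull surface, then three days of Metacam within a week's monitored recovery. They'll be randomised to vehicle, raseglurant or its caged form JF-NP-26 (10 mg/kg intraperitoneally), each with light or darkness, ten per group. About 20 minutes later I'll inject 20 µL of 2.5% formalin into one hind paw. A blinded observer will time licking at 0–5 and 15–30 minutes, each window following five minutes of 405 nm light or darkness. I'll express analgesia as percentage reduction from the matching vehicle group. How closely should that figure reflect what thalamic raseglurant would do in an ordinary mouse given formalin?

My first thought is that the fibres enter a pain relay, where injury and gliosis might alter licking or mGlu5 signalling. But thin fibres damage little of the thalamus, a week allows the acute effects to subside, and the vehicle mice are implanted too. A proportional shift in baseline licking cancels in the percentage. To mislead you, implantation would have to nearly abolish licking or substantially change drug sensitivity, and I expect neither.

Could the perioperative drugs linger? Ketamine and xylazine will be long gone, and about four days without meloxicam is many half-lives in a mouse.

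I also wonder whether violet light could alter local activity, or the caged compound act without it. Vehicle plus light accounts for the former, and JF-NP-26 in darkness tests the latter. I expect both effects to be small at ordinary uncaging powers.

I would book the animals. The reduction with illuminated JF-NP-26 against illuminated vehicle should reasonably approximate what that locally released amount of raseglurant would do in an ordinary mouse, with sampling noise probably exceeding any implant bias. I would calculate each phase separately and treat injected raseglurant as the systemic comparator.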